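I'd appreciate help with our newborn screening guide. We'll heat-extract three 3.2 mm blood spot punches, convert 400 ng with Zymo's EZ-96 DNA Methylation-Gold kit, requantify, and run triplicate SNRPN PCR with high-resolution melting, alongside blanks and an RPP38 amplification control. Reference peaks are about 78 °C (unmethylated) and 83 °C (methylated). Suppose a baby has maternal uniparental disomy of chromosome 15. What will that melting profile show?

The SNRPN imprinting centre is methylated on the maternal chromosome and unmethylated on the paternal one. Bisulfite conversion preserves methylated cytosines, so the maternal product is richer in GC and melts higher. An unaffected baby gives both peaks, whereas maternal disomy supplies two methylated copies, whether it is isodisomy or heterodisomy.

Haem, protein and salts from a crude heat extract could inhibit PCR or shift melting. However, the conversion kit includes column binding, washing and desulphonation, which remove most of them. Residual shifts would probably be fractions of a degree, far short of the 5 °C needed to confuse the peaks. RPP38 and the methylated product itself would show that amplifiable DNA was present.

The profile will therefore show a single methylated peak at about 83 °C, with the 78 °C peak absent, normal RPP38 amplification and negative blanks. The guide should call this screen-positive for Prader-Willi syndrome. A paternal deletion or imprinting defect gives the same pattern, so diagnostic confirmation and assignment to disomy require follow-up, such as methylation-specific MLPA and parental marker analysis.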